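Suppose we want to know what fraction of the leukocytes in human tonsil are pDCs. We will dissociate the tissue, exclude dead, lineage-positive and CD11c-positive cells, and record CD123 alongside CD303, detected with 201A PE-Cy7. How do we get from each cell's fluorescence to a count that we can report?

The customary approach counts CD123+ cells above a CD303 fluorescence-minus-one threshold, but that treats all bound antibody as evidence of antigen. In fact:

Signal = background + specific binding + nonspecific binding.

Omitting the antibody removes both binding terms, so it cannot separate them. In underblocked cord blood cultures, the nonspecific term dominates on CD123-intermediate cells. Tonsil may or may not behave likewise, so we must vary that term and look.

Divide one suspension among no block, the habitual block, human IgG, TruStain FcX, and IgG plus TruStain. Combine 2.5 µL of each in 50 µL total, wait 15 minutes at room temperature, and stain unwashed. Compare CD303 at matching CD123 levels. Intermediate signal that resists calls for IgG plus monocyte blocker and CLEC4C mRNA measurement after sorting.

Why would antibody stick without its antigen? Probably CD64 catches its Fc region or cyanine dye, since the cultured intermediate cells are rich in CD64 mRNA.

If a block strips intermediate staining and spares CD123-high staining, adopt it and call the stripped cells CD303-negative.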